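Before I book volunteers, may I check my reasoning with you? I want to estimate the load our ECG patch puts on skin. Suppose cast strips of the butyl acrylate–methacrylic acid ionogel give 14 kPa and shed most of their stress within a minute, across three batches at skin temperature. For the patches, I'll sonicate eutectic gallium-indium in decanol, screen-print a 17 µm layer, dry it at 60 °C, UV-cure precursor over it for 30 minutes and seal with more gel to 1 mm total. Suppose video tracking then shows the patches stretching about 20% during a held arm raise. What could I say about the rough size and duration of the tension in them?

Taking 14 kPa as Young's modulus at a comparable stretching rate, 20% strain gives roughly 3 kPa. Across 1 mm, that is about 3 N per metre of width, or 0.06 N for a 2 cm patch. The question is whether anything added during fabrication changes this.

Sonication turns the metal into liquid droplets with thin oxide skins. These occupy under 2% of the thickness, so the layer would need a modulus near 0.8 MPa to double the tension. Oxide skins rupture at small strains and the cores flow, so sustained stiffening on that scale is unlikely.

Some gallium could leave the oxide during curing and crosslink methacrylic acid groups, slowing relaxation. That would need to extend well into the gel to dominate. With a weak acid in a largely nonaqueous precursor that soon sets, I would expect mainly an interfacial effect, perhaps leaving a small, slower tail of stress.

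Decanol evaporates slowly at 60 °C, so some may stay behind and enter the gel. Even a whole print's worth is under 2% of the patch volume, which suggests slight softening at most.

You can reasonably estimate a peak tensile stress of a few kPa, or roughly 3 N/m, with most of it fading within about a minute of holding the arm up. Your video measures the patch's own strain, which is the right input, although a slow raise will lower the peak. Describe this as estimated tension within the patch, since shear on the skin concentrates near its edges, and go ahead with booking.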